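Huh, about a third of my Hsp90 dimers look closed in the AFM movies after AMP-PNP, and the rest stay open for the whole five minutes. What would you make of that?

That could well be normal Hsp90 behaviour. AMP-PNP favours closure, but closing is slow and often incomplete. Yeast Hsp90 takes minutes, and human cytosolic Hsp90 stays largely open even with nucleotide bound. A third closed after five minutes at room temperature is therefore plausible for yeast, and quite generous for human.

What matters is whether the rest are slow, stuck or misclassified:

- Slow closure is my first guess. Preincubate with 2 mM AMP-PNP and 5 mM MgCl2 for 30 to 60 minutes, at 30 °C for yeast or 37 °C for human, then deposit with nucleotide still present. Compare that with dimers given the same time and temperature on the surface. If both fractions rise, five minutes was simply too short.
- The surface may be holding some open. Suspect this if only the preincubated sample closes further, or if the open dimers look rigid, since free ones flex visibly between frames. Weaken the adsorption, or tether them through a C-terminal tag on a bilayer.
- The tip may be interfering. If an unscanned area has more closed dimers, reduce the force and image intermittently.
- Some closed dimers may just be compact or lying awkwardly. Score a sample without nucleotide by the same rule, ideally blind and using the distance between the N-terminal domains. Only the excess over that baseline is due to AMP-PNP.

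I'd start with the movies you already have, checking whether the open dimers flex and whether any actually close and stay closed. Little reopening is expected, because the AMP-PNP closed state is long-lived.

For the next run, count a hundred or more dimers in fresh fields at intervals over an hour, which gives a better closing curve than one long movie. Aha1 at a few micromolar is a useful positive control because it speeds closure. If the fraction levels off at the same value in the tube and on the surface, I'd accept it as your protein's equilibrium.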